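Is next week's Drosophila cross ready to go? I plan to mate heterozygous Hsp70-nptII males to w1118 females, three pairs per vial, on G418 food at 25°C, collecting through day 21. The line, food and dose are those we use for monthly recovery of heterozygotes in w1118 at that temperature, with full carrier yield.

I'm counting on a heat-inducible promoter without heating it. That goes wrong when resting expression can't protect the animal, probably through a shortage of enzyme. Hsp70-hph carriers can die on hygromycin this way unless shocked repeatedly at 37°C, and blasticidin selection can suffer at certain insertion sites.

For that to threaten me, this marker at this site would have to be inadequate at my dose. But nptII is a marker for which basal expression can suffice, and our monthly selection uses the very same insertion, copy number, background and dose.

The plan is ready. I'll make the usual G418 vials, leave them at 25°C, and expect about half the drug-free number of adults.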